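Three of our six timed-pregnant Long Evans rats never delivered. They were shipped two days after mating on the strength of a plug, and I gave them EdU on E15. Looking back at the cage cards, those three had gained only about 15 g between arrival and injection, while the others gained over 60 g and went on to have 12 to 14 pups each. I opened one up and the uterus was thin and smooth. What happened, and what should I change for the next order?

Those three were almost certainly never pregnant. A 15 g gain and a thin, smooth uterus fit either a mating that didn't take or loss before implantation. A plug only confirms mating, and shipping two days later adds stress before the embryos implant at around E5. The EdU isn't the cause, since their weights were already lagging, and loss after E15 would have left obvious implantation sites.

Early resorption is less likely. If you want to check, stain a uterus from one of the other two with 10% ammonium sulfide for about ten minutes in a fume hood and look for dark implantation scars.

For the next order, ask for dams confirmed pregnant by weight or palpation and shipped around E11 to E12, which leaves about three days to settle. Ask about the vendor's pregnancy guarantee and a credit for these three, and check whether they call plug day E0 or E1. If you have to ship early, order about 50% extra, or mate in house.

Weigh the dams on arrival and every two days. With early shipping, expect roughly 50 g or more by E15, and palpate any that have gained under 30 g before injecting. That saves EdU and leaves empty females available for rebreeding.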